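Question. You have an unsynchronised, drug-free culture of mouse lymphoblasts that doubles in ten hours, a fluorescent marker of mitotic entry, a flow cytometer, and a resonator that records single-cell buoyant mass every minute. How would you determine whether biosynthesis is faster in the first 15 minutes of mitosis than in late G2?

Model answer. Mitotic arrest suppresses growth, but these cells are cycling freely, so that objection falls away.

The difficulty is that a broad signal must stand for one process. Anything else feeding the signal inflates the estimate. In gland RNA sequencing, reads piled on a transcript's untranslated tail, for unknown reasons, can make a scarce peptide seem abundant.

Here the extra contribution accompanies mitotic swelling, possibly as ion uptake, and could be mistaken for accelerated synthesis.

A simultaneous rise in translation would not exclude this, so I would weigh cells with and without the swelling inhibitor EIPA, starting at 10 µM two hours before mitosis. I would confirm suppressed swelling and normal G2 growth, and use ten-minute O-propargyl-puromycin pulses to check that EIPA leaves translation unchanged. Given those checks, I would judge net biosynthesis from the inhibited cells' mitotic-to-G2 rate ratio.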